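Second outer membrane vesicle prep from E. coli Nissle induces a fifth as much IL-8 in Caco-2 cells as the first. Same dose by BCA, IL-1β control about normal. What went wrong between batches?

Most likely, equal BCA protein did not mean equal amounts of vesicles or of whatever came down with them. My first suspect is flagellin: Nissle is flagellated, flagella pellet with vesicles, and Caco-2 cells respond strongly through TLR5 but poorly to LPS. Your first prep may simply have been the dirtier one. The normal IL-1β response argues against a general cell problem.

Start by titrating both preps on the same plate, with purified flagellin as a control, and running equal protein on a gel. Then consider these causes in order:

- Flagellin carryover may differ. Look for a stronger band around 60 kDa in the first prep, and confirm with an anti-flagellin blot or TLR5 blockade. An iodixanol gradient separates most flagella from vesicles.

- The second prep may contain fewer vesicles per microgram. Medium peptides and lysis debris inflate BCA readings. Weaker porin and OmpA bands around 35 to 40 kDa would support this, as would lower particle counts or FM4-64 lipid signal. Add a wash or size exclusion step, and dose by particles or lipid.

- Growth or handling may have changed. Harvest phase, medium and aeration affect both vesicle composition and flagellation, while freezing and thawing or poor resuspension can cause aggregation. Compare your records, fix the harvest density and time, and store single-use aliquots at −80 °C.

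If the first prep now looks weak too, check the flagellin control. A good response suggests that the prep has deteriorated, whereas a poor one points to the cells, so match passage and days after confluence. IL-1β would not reveal a change in TLR5 responsiveness.

If none of the first prep remains, make a third and compare crude and gradient-purified portions. Should the activity separate from the vesicles, the lower IL-8 is probably nearer the true vesicle response, and a fliC mutant would settle it. Keep some of each future batch for direct comparisons.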